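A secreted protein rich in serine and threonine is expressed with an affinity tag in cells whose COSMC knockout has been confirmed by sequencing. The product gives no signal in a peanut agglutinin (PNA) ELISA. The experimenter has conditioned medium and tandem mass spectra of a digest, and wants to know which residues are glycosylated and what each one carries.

The search settings follow from how the glycans are made. The cell first attaches GalNAc to serine or threonine, giving Tn. The synthase C1GALT1 then adds galactose, giving core 1. COSMC is only the synthase's chaperone, so its loss leaves the synthase gene intact. If some enzyme folds anyway, a little core 1 can form, and mass spectrometry can detect amounts that a PNA ELISA misses. A Tn-only search cannot assign those spectra correctly and overstates homogeneity.

1. Both structures must survive purification, so use the tag or Jacalin, which binds both. The Tn-binding lectin VVA can hide core 1.
2. Tn adds 203.0794 Da and galactose adds 162.0528 Da, which gives the essential setting. From the first search, allow both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable modifications on serine and threonine. Permit mixtures and enough modifications to fill every site.
3. Either glycan can be sialylated. If the sample was not desialylated and shows m/z 274.092 or 292.103, add forms with +291.0954 Da per NeuAc.
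4. Each core 1 should place the precursor 162.0528 Da above its all-Tn counterpart. Confirm that shift and the oxonium ion at m/z 366.140.
5. Core 1 plus a separate Tn weighs the same as one galactosylated core 3, so localize by electron-transfer fragmentation and call unresolved sites ambiguous.
6. Missed glycoforms leave unexplained hexose increments, so inspect the peptide spectra and any intact mass spectrum. Treat intensity ratios as approximate because glycoforms ionize differently.

It also follows that a product required to lack core 1 should be made in a C1GALT1 knockout and then verified.

The folding explanation is untested, and results differ among laboratories. Use steps 4 to 6 to establish whether your preparation contains any core 1.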